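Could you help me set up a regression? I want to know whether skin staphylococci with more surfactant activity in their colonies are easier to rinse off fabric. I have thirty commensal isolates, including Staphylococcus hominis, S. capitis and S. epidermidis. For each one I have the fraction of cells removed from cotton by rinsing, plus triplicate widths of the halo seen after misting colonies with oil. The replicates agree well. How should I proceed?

Most people would regress removal on halo width, but that predictor may misorder your isolates. Poorly soluble phenol-soluble modulins apparently stay near the colony, giving small halos despite strong activity. The evidence is limited, so check all thirty with an assay that needs no movement across agar.

Suspend unsprayed colonies in 500 µL of water each and vortex. Measure 20 µL drops after one minute on Parafilm, including water and 1% SDS. From the diameters, calculate (sample − water) / (SDS − water). Regress removal on that value, and analyze halos separately as surface reach.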